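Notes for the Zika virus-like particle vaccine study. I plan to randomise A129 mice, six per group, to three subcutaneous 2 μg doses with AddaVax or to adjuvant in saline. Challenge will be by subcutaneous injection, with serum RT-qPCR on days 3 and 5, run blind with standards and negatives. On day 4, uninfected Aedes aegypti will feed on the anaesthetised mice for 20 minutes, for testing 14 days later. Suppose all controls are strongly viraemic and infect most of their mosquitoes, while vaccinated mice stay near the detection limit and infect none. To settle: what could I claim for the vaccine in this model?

Virus-like particles display the Zika envelope proteins without replicating, and protect mainly by raising neutralising antibodies. A129 mice lack the type I interferon receptor but still make good antibody responses, so unprotected animals develop high viraemia within days. A feeding mosquito becomes infected only if the blood contains enough infectious virus. The day 4 feed therefore adds a functional test to the RNA measurements on either side of it, and 14 days allows ingested virus to amplify to readily detectable levels.

A needle challenge omits mosquito saliva and deposits virus differently from a bite, which can shift the timing and height of viraemia. Could that account for the result? Both groups receive the same challenge, and the controls show that it produces enough virus to infect most feeding mosquitoes. After several days of replication in these very susceptible mice, blood levels depend largely on whether the animal can contain the infection. Antibody also acts on virus delivered by either route. A modest change in early kinetics is very unlikely to erase a gap running from strong viraemia to near the detection limit, so the conclusion stands.

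The mouse is the unit of analysis, since mosquitoes fed on one animal share a blood source. Six of six controls transmitting against none of six vaccinated mice gives a two-sided Fisher's exact p of about 0.002. Randomisation and the adjuvant-only group let me attribute the difference to the particles.

I could claim that three 2 μg doses with AddaVax strongly suppressed viraemia after subcutaneous Zika challenge in A129 mice, and prevented detectable transmission to Aedes aegypti feeding on day 4, around the expected peak. I would report the fold reduction in serum RNA and the mosquito counts for each mouse, describing the outcome as protection against viraemia and onward transmission in this model.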